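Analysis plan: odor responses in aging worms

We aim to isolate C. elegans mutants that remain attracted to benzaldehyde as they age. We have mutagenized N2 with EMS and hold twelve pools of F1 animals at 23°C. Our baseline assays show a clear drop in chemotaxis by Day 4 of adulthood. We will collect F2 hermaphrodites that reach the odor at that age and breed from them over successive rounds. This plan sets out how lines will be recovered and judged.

Recovery depends on getting offspring from Day 4 animals, whose self-sperm are largely spent. We will combine young males with an earlier, one-day pulse of the DNA synthesis inhibitor FUdR. Avoiding a drug that stops eggs hatching seems prudent, but brief exposure at the onset of adulthood, followed by withdrawal, can yield more late progeny than mating alone.

The evidence is limited and the mechanism unknown, so we will first compare pulsed and untreated wild type, each with and without males on Day 4. Viable offspring per hermaphrodite and the fraction producing any will determine how many animals we collect.

All times count from egg preparation at 23°C.

1. We will bleach gravid F1 adults and grow the F2 eggs on seeded, drug-free NGM.
2. At 48 hours, we will begin treatment with 25 µM FUdR.
3. At 72 hours, which is Day 1, we will wash the animals onto seeded, drug-free plates. This transfer must be on time, because longer exposure has no established benefit.
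4. At 144 hours, which is Day 4, we will select responders without sodium azide.
5. We will pool them and mate them with unmutagenized Day 1 males.
6. We will repeat the pulse and selection on the F2 of that cross, in which recessive mutations can again be homozygous.
7. When a population clearly outperforms age-matched N2, we will isolate 8 to 16 individuals and retest their lines on Days 4 and 5.

A line will count as a hit only if its advantage is specific to age-related decline. We will test young adults at a benzaldehyde dilution giving a half-maximal response to exclude lines that perform better at every age. We will also measure lifespan and self-reproductive span to exclude generally delayed aging.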